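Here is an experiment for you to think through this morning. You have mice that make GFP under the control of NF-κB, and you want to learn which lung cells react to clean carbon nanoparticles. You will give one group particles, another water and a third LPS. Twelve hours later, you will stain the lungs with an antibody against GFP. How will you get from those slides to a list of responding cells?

Most of you would list the stained cells and cross off the others. But you could end up crossing off the whole lung. The particle slides can be blank, while the same exposure in wild-type mice brings in neutrophils and raises Cxcl5 about twentyfold in type II cells.

What about your beautiful LPS slide? It tells you that the stain detects a response to LPS. It gives you no right to dismiss unstained cells after particles.

So measure the inflammatory genes directly. Isolate type II cells from a dispase digest, removing leukocytes and fibroblasts, and confirm their purity. Purify macrophages from lavage by adherence, since a signal in mixed lavage cells need not be theirs. Run qPCR for Cxcl1, Cxcl5, Tnf and Il1b, normalise to Actb and Hprt, and compare each population with its counterpart from water-treated mice. Include a positive control before you call anything silent. Then write your list from the populations whose genes went up, including those that never stained.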